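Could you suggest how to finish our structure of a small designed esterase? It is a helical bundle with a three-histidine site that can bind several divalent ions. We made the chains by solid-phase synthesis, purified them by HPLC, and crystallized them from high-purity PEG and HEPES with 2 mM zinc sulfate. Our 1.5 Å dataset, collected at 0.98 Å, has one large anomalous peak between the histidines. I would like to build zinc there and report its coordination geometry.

An anomalous peak scales roughly with occupancy times the element's f″ at the wavelength used, so a single peak near 1 Å cannot name a metal. That matters for enzymes purified from cells, which can keep host manganese through chelation and crystallization with zinc. Those call for fluorescence and data on both sides of the zinc edge. Your chains were made chemically and never had a host, and zinc is the only transition metal you supplied. Go ahead and build it.

Place the ion on the peak and refine with zinc scattering factors for 0.98 Å. Expect Zn–N bonds near 2.0 Å and Zn–O bonds of about 2.0–2.1 Å, and keep restraints loose enough for your data to determine the geometry. Complete the coordination shell with water or sulfate only where the density supports it.

Next, compare the metal's B-factor with those of the coordinating nitrogens. If it is much higher, refine the occupancy, because the site may be incompletely filled. Once the difference map is flat, tabulate the distances and angles. Your existing dataset is enough.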